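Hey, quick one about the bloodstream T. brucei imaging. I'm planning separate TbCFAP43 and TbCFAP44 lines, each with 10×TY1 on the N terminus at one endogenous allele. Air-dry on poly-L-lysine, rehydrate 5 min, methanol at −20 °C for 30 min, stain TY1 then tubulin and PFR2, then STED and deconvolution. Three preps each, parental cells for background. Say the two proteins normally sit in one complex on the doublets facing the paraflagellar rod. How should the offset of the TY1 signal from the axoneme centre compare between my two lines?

The axoneme is a ring of nine doublets, roughly 200 nm across, with the paraflagellar rod attached along one side, next to doublets 4 to 7. Tubulin gives you the axoneme's centre and PFR2 gives you the direction of that side. STED, at roughly 50 nm resolution, can place a line of TY1 staining relative to both.

I did wonder whether ten TY1 copies could upset transport or docking. They add roughly 15 kDa to proteins more than ten times that size, and tagging one endogenous allele makes gross overexpression unlikely. These proteins also get their position by binding particular partners on the doublets. If the tag interfered, you'd expect weak flagellar staining or signal left in the cell body. Producing a neat line at a different offset would take a new docking site repeated along the axoneme, which an epitope tag is very unlikely to supply. I wouldn't change the plan for that.

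So the two lines should give essentially the same offset, roughly 70 to 100 nm from the axoneme centre towards the rod, with TY1 running along the edge of the tubulin signal that faces PFR2. Any separation between the two N termini within the complex will probably be lost in the size of the antibody label and the scatter between cells. Measure stretches where axoneme and rod lie side by side, so you see the full offset, and compare the means of your three preps.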